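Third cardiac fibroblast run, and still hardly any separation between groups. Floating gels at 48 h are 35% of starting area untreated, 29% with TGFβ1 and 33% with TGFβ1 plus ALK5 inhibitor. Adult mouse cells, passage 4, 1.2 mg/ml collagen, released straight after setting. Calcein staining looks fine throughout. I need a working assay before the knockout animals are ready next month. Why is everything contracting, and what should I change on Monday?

Your cells are most likely already myofibroblasts. Adult mouse cardiac fibroblasts activate within days on plastic, and by passage 4 they often contract strongly with little need for ALK5 signalling. Any serum adds to this, and soft, immediately floated gels compact readily while responding poorly to TGFβ1. At 35% of starting area, you have little room left for an effect.

On Monday I would change the following:

- Use passage 1 cells, or start a fresh isolation, keeping time on plastic short.
- Wash out serum before casting and run at 0 to 0.5%, since serum drives contraction independently of TGFβ.
- Raise collagen to 2 mg/ml and compare 25,000, 50,000 and 100,000 cells per 500 µl gel.
- Rest gels overnight, then keep them attached for 48 hours with 5 to 10 ng/ml TGFβ1, adding inhibitor an hour beforehand.
- Release and image at 0, 1, 3, 6 and 24 hours, because early differences can vanish at the plateau.

Run all three groups at each density, using your current cells if necessary while fresh ones grow. Aim for untreated gels retaining about 70 to 80% of their area when TGFβ1 gels are clearly smaller.

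Alongside, stain monolayers for αSMA and check phospho-SMAD2 after an hour of treatment. Abundant αSMA fibres in untreated cells support prior activation. No phospho-SMAD2 rise suggests bad TGFβ1, while a rise that persists with inhibitor points to the drug. If low serum alone restores separation, the cells are usable.

If even early cells contract too much, expand them on soft substrates or with ALK5 inhibitor, washing it out before casting. Rehearse once with a wild-type isolation, then process knockouts and littermates together at identical passage. Save RNA for Acta2, Postn and Col1a1 as a backup readout.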